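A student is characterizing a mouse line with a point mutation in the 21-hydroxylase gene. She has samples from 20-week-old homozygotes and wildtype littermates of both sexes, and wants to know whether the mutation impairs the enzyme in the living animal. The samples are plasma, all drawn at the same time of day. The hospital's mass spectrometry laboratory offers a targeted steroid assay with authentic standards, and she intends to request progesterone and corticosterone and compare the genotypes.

An enzyme block causes its substrate to accumulate relative to its product, and the adrenal releases both into the blood. Adult mouse adrenals lack CYP17A1, so the relevant substrate of 21-hydroxylase is progesterone. Normally it becomes 11-deoxycorticosterone and then corticosterone. When that route slows, feedback raises ACTH, which partly restores corticosterone while driving progesterone higher still.

Borrowing a hospital assay becomes risky when the specimen is urine. Mice hydroxylate steroids heavily before excreting them, so the informative urinary compound is a tetrahydroprogesterone with three more hydroxyls, which human panels can overlook. Urinary tetrahydrocorticosterone is also uninformative in males. This student has plasma, where the hormones themselves are measured and no excretion product has to be predicted. Her two targets are correct, and she should order them as planned.

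1. Confirm that the calibration ranges suit mouse plasma, and allow for diluting high samples.
2. Add isotope-labeled internal standards to samples, calibrators and controls, then extract and run them together with genotypes mixed across the batch.
3. Verify each analyte by retention time and qualifier ion ratio.
4. Divide its peak area by that of its internal standard, read the concentration from the calibration curve, and correct for dilution.
5. Calculate progesterone divided by corticosterone for each animal, using the same molar units.
6. Compare log concentrations and log ratios between genotypes within each sex, and report fold differences with confidence intervals.

A substantial block should raise progesterone many times over, while corticosterone may fall much less. The progesterone result therefore deserves the most weight. Handling stress adds scatter to corticosterone, and the estrous cycle adds scatter to female progesterone. A clear rise in progesterone and in the ratio supports the ordinary conclusion that the mutation impairs 21-hydroxylation.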